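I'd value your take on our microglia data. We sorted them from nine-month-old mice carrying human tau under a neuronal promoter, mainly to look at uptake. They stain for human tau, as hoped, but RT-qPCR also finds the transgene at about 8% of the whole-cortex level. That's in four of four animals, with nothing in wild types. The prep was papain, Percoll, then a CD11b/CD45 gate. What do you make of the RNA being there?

It's most likely neuronal RNA that came along with the microglia, either in adherent debris or in recently engulfed material. Neuronal transcripts are common in sorted microglia, and synaptic fragments can survive Percoll and pass your gate. Expression by the microglia themselves is less likely, though plausible with the prion promoter or a leaky insertion. Blank wild types can't distinguish these possibilities.

The quickest check is to run Snap25, Syt1 and Camk2a on your existing cDNA, each as a percentage of whole cortex. If they're also at several percent, carryover or uptake is enough to explain it. If tau is far above them all, suspect microglial transcription, but check by strand-specific RT that it's sense message, since ordinary cDNA also captures any antisense RNA, which wouldn't make tau. Include no-RT wells, because a multicopy cDNA transgene amplifies readily from genomic DNA, and repeat with DNase if they're positive.

Next time, mix transgenic cortex with GFP-labelled or CD45.1 nontransgenic cortex before digestion, then sort the marked microglia. Any human tau RNA or protein in them was acquired during the prep. That matters because the same debris could account for some of your uptake staining. If they're positive, add a debris removal step, keep everything cold after digestion, and compare staining with and without permeabilisation.

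For a direct answer, use human MAPT RNAscope with Iba1 and CD68 staining on sections. Lysosomal puncta favour engulfment, whereas nuclear transcription foci indicate that microglia express the transgene.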